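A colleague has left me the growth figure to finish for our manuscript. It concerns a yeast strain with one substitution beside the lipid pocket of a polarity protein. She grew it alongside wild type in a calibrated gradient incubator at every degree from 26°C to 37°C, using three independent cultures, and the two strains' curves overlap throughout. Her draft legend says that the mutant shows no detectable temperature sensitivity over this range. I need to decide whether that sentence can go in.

The sentence makes a claim about a range, so I should look at how the range was sampled. Had she measured only 26°C and 37°C, I could not approve it. A mutation near a lipid pocket can stop growth at 35°C while allowing it at 37°C, perhaps because hotter cells have more PI(4,5)P2 to offset weak binding. Two healthy endpoints would leave the middle unresolved.

She measured every degree, though, including 35°C and both its neighbors, with wild type alongside. The claim rests on direct observation, and there is no meaningful gap in which a dip could hide. The straightforward reading is right, and no more cultures are needed.

I will calculate doubling times from the exponential part of each curve and plot them against temperature for both strains, showing the individual replicates. The legend will name the construct, the medium, and the temperatures used. Her sentence stays as written, and the figure can go to our coauthors this afternoon.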